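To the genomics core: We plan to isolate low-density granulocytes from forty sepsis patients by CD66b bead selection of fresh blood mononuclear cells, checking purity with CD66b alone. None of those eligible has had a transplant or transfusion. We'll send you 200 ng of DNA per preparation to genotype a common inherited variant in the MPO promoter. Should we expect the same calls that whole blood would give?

Your preparation is defined by a single surface protein, and in disease such proteins can turn up on unexpected lineages. In sepsis, CD66b beads can indeed take CD66b-low CD14⁺ monocytic cells together with CD66b-high granulocytes, and your purity figure would include both. In an expression study, that can put monocytic transcripts under a granulocyte heading.

For a mixture to mislead, though, its members must differ in the thing measured. You are reading an inherited variant, which is the same in a patient's monocytes and granulocytes, and your patients have no donor cells to contribute a second genotype. Any proportion of the two gives the same answer.

So yes, expect the calls to match whole blood. Select the cells as planned and send the 200 ng, and we'll run our standard assay.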